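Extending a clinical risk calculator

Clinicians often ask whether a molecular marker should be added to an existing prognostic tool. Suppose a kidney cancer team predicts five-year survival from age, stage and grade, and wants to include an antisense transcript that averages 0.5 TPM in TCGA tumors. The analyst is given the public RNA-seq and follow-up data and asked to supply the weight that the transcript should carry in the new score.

The weight is a Cox coefficient, and for so faint a transcript it may depend on the pipeline. Standard quantifications can place roughly a third of patients on opposite sides of the median, although how often this happens is not established.

Download both STAR and legacy RSEM values, declaring one primary beforehand. Correlate them across shared patients, scale each to unit standard deviation, and fit matching adjusted models to those patients. Present both coefficients with intervals. If they support different conclusions, flag the primary weight as sensitive to processing before anyone builds it into the calculator.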